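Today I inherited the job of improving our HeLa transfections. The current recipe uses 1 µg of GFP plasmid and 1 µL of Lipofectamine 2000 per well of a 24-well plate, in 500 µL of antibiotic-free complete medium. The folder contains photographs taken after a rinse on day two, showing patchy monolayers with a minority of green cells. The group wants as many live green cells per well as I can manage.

I wonder what went down the aspirator with that rinse. A sensitive line can lose half its cells or more to apoptosis after lipofection, and leaving out antibiotics does not directly block that. Inhibiting caspases could give me more survivors, with a larger share of them green.

I will put 1 µL of 50 mM Q-VD-OPh, made in DMSO, into each well for a final 100 µM. After 20 minutes I will add the complexes on top. The inhibitor must stay for the whole 48 hours, including through any feeding.

I cannot assume our cells will respond, since support for this is narrow and the best dose is unknown. My plate will therefore have triplicates at 10, 30 and 100 µM, matched DMSO wells, and untransfected wells.

At harvest I will pool the floaters with the attached cells. My score is total cells × viable fraction × GFP-positive fraction among viable cells, and the lowest dose giving the full benefit wins. Less cleaved PARP would confirm that I had blocked apoptosis.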